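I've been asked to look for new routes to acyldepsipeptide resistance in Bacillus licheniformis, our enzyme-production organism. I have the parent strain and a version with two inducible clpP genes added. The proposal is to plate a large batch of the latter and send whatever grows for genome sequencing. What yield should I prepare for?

I can't assume survivors need three mutations. In one engineered Bacillus subtilis strain, two extra expressed clpP copies leave resistance near the single-copy frequency, and each clone has only one mutated copy. That isn't established for my species, so I'll first plate independent parent and induced cultures together, at equal multiples of their respective minimal inhibitory concentrations. Similar counts per viable cell will mean the additions aren't hiding clpP mutants. I'll prepare for the parent's yield and sequence every copy and promoter, even in moderately resistant isolates, before ordering genomes.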